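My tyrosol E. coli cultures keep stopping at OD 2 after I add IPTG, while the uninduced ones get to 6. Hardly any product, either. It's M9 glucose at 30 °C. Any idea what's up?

Most likely you're inducing too hard, so the cells spend their limited resources in M9 on protein, much of it possibly insoluble. Try 0, 10, 30 and 100 µM IPTG alongside your usual dose, added at OD 0.6 to 0.8, at both 30 and 22 °C. Run soluble and pellet fractions on a gel. Better growth and more tyrosol with gentler induction would support this.

The next possibility is that the pathway drains aromatic precursors. If you use Aro10, it consumes the precursors of both tyrosine and phenylalanine. Give one normally induced flask about 100 mg/L each of those and tryptophan. If that restores growth, supplement or increase precursor supply.

Also check pH and glucose in a stalled culture, because stressed cells can spill enough acetate to overwhelm M9. If it's below about 6 with glucose remaining, add 100 mM MOPS at pH 7.2 next time.

Tyrosol itself won't be toxic at such low titers, but its aldehyde precursor could be. Suspect that if a strain lacking the aldehyde-forming enzyme grows well and supplements don't help, and strengthen the reductase. Include an induced empty vector control for comparison.

If nothing helps, grow in rich medium, induce gently overnight at 20 °C, then resuspend in M9 glucose at OD 10, so production no longer depends on growth.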